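Sequencing a hybrid yeast is meant to locate the rare places where one parent's DNA has been lost. Short stretches sometimes look lost when they aren't, probably through genotyping mistakes, so geneticists calibrate their calls against the strain's spores. In general, a rule applied thousands of times needs its false alarms measured independently.

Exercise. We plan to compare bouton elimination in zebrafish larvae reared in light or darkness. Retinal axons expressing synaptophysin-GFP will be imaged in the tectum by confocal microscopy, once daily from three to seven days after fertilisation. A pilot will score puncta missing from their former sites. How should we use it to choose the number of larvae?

Solution. The pilot accepts each mismatch without calibration, so harmless discrepancies will be added to true losses. Each punctum is a stretch of markers, and moving away would make it look lost. Elimination would then be overestimated, and a study sized on that rate could be too small to detect a change in real loss.

In developing mouse cortex, puncta move, split and merge within minutes, and daily matching overstates turnover even among large ones. For these larvae that is a suspicion, to be tested before calculating sample size. Collect stacks every 30 seconds for up to 30 minutes, in both rearing conditions and especially at the youngest age. If matching is safe, movement beyond the matching radius should be negligible. Otherwise, track individuals only in movies, and base the number of larvae on between-animal variation in net density change.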